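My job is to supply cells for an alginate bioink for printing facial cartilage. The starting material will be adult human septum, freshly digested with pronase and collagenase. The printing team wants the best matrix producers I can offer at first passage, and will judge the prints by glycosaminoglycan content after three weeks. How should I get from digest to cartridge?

Most people would start with 20 minutes on fibronectin, hoping to pull out a few percent of superior progenitors. With this tissue, though, about half the cells stick, most likely because everyday chondrocytes bind the coating too. They grow no detectably faster than unsorted cells around first passage. After three weeks in alginate without chondrogenic supplements, neither fraction, alone or mixed, beats unsorted cells on glycosaminoglycan or cartilage gene expression. I could be washing away half my supply for nothing.

Whether that carries over to growth-factor medium or lengthy expansion is unsettled, and outcomes vary between laboratories, so I need a comparison in our own ink.

1. I will reserve unsorted cells from every donor before doing anything else. Without them, a good print says nothing about whether selection helped.

2. I will put fresh digest on fibronectin and on BSA for 20 minutes, wash and count. Roughly half on fibronectin with few on BSA means binding is widespread. Matching counts would suggest general stickiness.

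3. If attachment is high, my opening estimate for flask space will be 55%, allowing 35–70%, to be revised as digests come in. If it is low, I will plan from that count.

4. I will expand attached, unattached and unsorted cells side by side, checking markers in the digest and at first passage. CD44 and CD90 climb in all three, so they cannot pick my cells. A change confined to attached cells could come from selection or from contact with fibronectin.

5. I will print each population at equal density in our intended medium and measure glycosaminoglycan and collagen I and II expression, with bone, fat and cartilage differentiation alongside. Evidence conflicts on collagen and on whether unattached cells make bone and fat, so I won't assume the fractions are equivalent.

The cartridges get unsorted cells unless selected cells from the same donors make better prints.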